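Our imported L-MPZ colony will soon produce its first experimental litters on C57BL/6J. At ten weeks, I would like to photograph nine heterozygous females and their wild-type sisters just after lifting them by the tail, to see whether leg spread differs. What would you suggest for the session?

Differences in spread develop gradually in these mice: heterozygotes tend to start wide and close over minutes, while most wild types stay wide. An immediate photograph would probably miss this.

Replace it with six minutes of video, ethically approved and halted for distress. Measure hindlimb angles blind, and compare genotypes at 1–2 minutes and, most importantly, 4–5 minutes.

Late narrowing is probably motor in origin, though more passive hanging is not ruled out. Book nerve conduction and rotarod tests for supporting evidence, and film the full duration before calling their posture normal.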